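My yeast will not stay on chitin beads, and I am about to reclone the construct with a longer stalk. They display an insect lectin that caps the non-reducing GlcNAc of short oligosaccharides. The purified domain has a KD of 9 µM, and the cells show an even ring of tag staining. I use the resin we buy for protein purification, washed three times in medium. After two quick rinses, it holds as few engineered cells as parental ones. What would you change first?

The telling detail is that your domain caps the end of a chain. That resin is sold for tags that bind along chitin, so it can perform well in purification while offering your lectin almost nothing. Long chains have few ends, and some are buried. Abundant display gives no avidity unless several are reachable where the cell touches the bead.

Before recloning, partially digest some resin with an endo- and exochitinase mixture to open up new ends. Conditions need tuning, but an untested first range is 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes. Wash well afterward so that liberated sugars cannot occupy the lectin.

Repeat your assay with engineered and parental yeast on every digest and on untreated resin. Score attached/(attached + free) in about ten similar fields, and keep the least digested intact beads that give a clear difference.

This explanation is inferred and has little testing behind it. Adhesion that requires both lectin and digestion, and that free GlcNAc blocks, would support it in your system.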